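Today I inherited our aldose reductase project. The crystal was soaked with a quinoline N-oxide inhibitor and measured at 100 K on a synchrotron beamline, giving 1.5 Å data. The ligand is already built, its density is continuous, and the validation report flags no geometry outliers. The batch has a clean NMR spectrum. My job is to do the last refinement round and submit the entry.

A quick sign-off could put the wrong isomer in the archive. This oxygen can migrate onto carbon, probably yielding the 2-quinolone, while restraints keep the geometry respectable. The NMR predates the beam, which is the suspected cause, although support for that is slim.

My priority is therefore a simulated-annealing omit map without ligand or pocket waters. Once I have excluded a ring flip, I will see where the oxygen attaches. In the current difference map, a negative oxygen peak by itself suggests loss. An accompanying positive peak 1.2–1.4 Å from an adjacent carbon suggests migration.

If warranted, I will refine each isomer identically under its own restraints and compare local residuals, oxygen B-factors and hydrogen bonds, since R-free cannot settle it. Product density growing from early to late frames would implicate radiation, though unchanged maps would prove nothing.

The entry gets the species I can see, correctly defined, with a note of what was soaked. I will retain the N-oxide if the density supports it, or with the doubt recorded if I cannot tell.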